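Twelve days of feeding cells an inhibitor of the enzyme MTAP, along with its substrate, can overturn a verdict reached in six. Cancer lines that seemed resistant beside a fast-responding line turn out to be very sensitive, possibly because their early boost in enzyme production only buys time.

Prion researchers face a longer wait. Cultured brain slices from mice that overproduce prion protein degenerate within weeks of infection, but those from normal mice take around five months. Stop on a schedule adapted from the former, and the latter appear unharmed. In both fields, the quick case sets a closing date that the slow one cannot meet.

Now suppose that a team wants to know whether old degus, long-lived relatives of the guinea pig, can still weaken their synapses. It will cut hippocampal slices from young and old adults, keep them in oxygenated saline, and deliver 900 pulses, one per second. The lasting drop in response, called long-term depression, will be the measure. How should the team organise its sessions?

Any standard schedule will have been worked out on other, usually younger, animals, and could catch these before they are ready. The old degu's slices would then join the ranks of slow responders mistaken for nonresponders, and ageing would seem to have erased an ability that remained. Unlike the cultures, though, they would need the additional time before the treatment, so watching longer afterwards is no substitute.

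In rats, this form of depression becomes available gradually over the hours after slicing, and later in old tissue, for reasons still unsettled. An age gap that is striking at four hours is slight at six. Degus may differ, so the team should take 5–7 hours after dissection as a provisional start for the pulses, try fresh slices on either side of that window, and compare the ages only where both responses have stopped growing.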